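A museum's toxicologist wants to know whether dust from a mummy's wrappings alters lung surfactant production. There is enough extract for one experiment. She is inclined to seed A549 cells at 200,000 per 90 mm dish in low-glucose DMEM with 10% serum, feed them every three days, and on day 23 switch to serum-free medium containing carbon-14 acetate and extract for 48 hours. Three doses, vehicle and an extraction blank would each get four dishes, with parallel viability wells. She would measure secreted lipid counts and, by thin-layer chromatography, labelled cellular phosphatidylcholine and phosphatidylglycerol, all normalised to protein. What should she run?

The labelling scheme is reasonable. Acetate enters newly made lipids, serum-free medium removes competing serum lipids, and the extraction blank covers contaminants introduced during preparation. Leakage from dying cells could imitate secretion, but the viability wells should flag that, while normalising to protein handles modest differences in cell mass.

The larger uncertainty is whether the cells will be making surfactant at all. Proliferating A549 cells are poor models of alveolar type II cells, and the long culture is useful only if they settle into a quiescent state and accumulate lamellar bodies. Does waiting actually improve the output she will measure? These dishes should fill in about a week, so the remaining fortnight could bring deterioration as easily as maturation.

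Which one prevails had to be found by growing the cells. In A549 monolayers, lipid secretion tends to peak at around a week. By day 25, phosphatidylglycerol synthesis can be barely detectable and roughly a third of the cells dead or dying, despite feeding. Ham's F12 does not appear to preserve that synthesis. Crowding is the suspected cause, and the evidence is limited, particularly on the exact peak. Still, her controls could have almost no production for the dust to alter.

She should seed as planned, add acetate and extract in serum-free medium on day 5, and harvest on day 7, keeping her doses, blanks and viability wells. One rehearsal without extract should first confirm healthy cells, measurable secretion and a clear labelled phosphatidylglycerol band. The result will describe surfactant-related lipid metabolism in this cell line.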